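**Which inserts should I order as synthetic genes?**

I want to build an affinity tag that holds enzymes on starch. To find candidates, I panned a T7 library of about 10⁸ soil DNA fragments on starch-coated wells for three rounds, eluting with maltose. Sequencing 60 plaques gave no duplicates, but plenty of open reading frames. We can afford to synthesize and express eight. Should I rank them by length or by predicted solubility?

A list without duplicates arises when you sample a pool in which no clone has yet become common. Panning on glycans can deliver a net gain of only about 15-fold each round. A starch binder beginning at 10⁻⁸ would now occupy roughly one plaque in 30,000, so your 60 sequences are probably mostly background. Either ranking could spend the entire budget on proteins that ignore starch.

Hold the gene order and resume selection. The additional rounds needed equal log(target odds / current odds) / log(gain). For a 10% share, that is log(0.11/0.000034)/log(15), or three more. If the gain has been tenfold throughout, you need about four more. Allow five, making eight altogether, and retain each pool. These gains are only loosely established, so run a known starch binder diluted in insertless phage alongside and count its share by plaque PCR.

Choose your genes from inserts that recur in the later pools, even if fewer than eight qualify. Recurrence can also reflect faster growth, so confirm that each purified domain binds starch before building enzyme fusions. Solubility is then a sensible tiebreaker.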